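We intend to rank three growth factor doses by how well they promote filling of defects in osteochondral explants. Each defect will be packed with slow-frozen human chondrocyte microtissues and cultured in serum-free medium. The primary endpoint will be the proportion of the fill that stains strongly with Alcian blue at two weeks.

Thawing straight into serum-free medium would distort this endpoint: it kills surface cells despite fairly high overall viability, and leaves persistent pale seams. If trapped dead cells create those seams, as seems likely, the ranking would partly measure how each dose copes with debris. Every 1 mL vial will therefore be thawed at 37 °C and washed in 10 mL of warm, DMSO-free 90% fetal bovine serum. Five-minute warm soaks in 50% and then 10% serum will precede the serum-free wash. Only defects filled this way will enter the ranking.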